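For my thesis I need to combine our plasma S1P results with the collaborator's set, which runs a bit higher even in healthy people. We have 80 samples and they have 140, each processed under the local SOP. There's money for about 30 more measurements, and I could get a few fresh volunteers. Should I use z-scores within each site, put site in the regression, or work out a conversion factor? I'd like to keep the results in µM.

Put site in the regression as your main analysis, and spend the 30 measurements checking whether a conversion factor is justified. Site adjustment keeps effects in µM, provided both sites include the groups you're comparing. Z-scores lose the units and can erase real differences between cohorts.

Compare the SOPs first, particularly anticoagulant, delay before spinning and spin settings. Blood cells release S1P, so processing could easily explain the offset, and exchanging frozen plasma alone would miss that. Gentle spins leave platelets that raise S1P, but in citrate plasma a long, hard spin (2,000 g or more for 20 minutes) may also raise it slightly. That may not hold in every lab, so check with paired tubes and platelet counts.

I'd recruit 15 volunteers, collect two tubes at one draw, and put one through each site's complete procedure, including its assay. Spread this over several days and runs. If you can only get five to seven people, measure both preparations in both labs instead. That separates handling from assay bias, although any factor will be rough.

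Plot the paired differences against their means. A steady difference calls for subtraction, while one that grows with concentration calls for a ratio, estimated as the geometric mean of the paired ratios. Fifteen pairs will rarely support anything more elaborate, and healthy volunteers may not cover your patients' range.

If the relationship is tight, report converted µM values with the factor's confidence interval, still keeping site in the model. If it's noisy, report each site's original concentrations alongside the pooled, adjusted effect.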